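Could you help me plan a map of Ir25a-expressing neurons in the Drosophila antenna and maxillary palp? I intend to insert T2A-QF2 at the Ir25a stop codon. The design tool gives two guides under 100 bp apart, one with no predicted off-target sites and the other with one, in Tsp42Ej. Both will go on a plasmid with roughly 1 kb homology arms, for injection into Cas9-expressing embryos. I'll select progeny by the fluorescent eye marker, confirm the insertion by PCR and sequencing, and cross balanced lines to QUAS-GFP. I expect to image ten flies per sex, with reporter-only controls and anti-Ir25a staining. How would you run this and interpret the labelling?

T2A makes the ribosome release Ir25a and QF2 as separate proteins from one transcript, so GFP reports cells translating Ir25a from its own locus. GFP fills those cells and does not show where the receptor sits.

The second guide could cut Tsp42Ej, and since both genes are on chromosome 2, a lesion could persist in your balanced stock. To distort the map, though, it would have to change which neurons exist or express Ir25a. That is unlikely for this tetraspanin, especially as the imaged progeny will carry an intact copy from the reporter parent. I would use both guides.

Make sure the donor removes the stop codon, keeps T2A-QF2 in frame and cannot be recut. Sequence both junctions, cross to QUAS-GFP, and collect confocal stacks from your ten flies per sex, using reporter-only flies to set background.

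Expect labelling in coeloconic, sacculus and aristal neurons, with additional, often weaker, labelling in other antennal neurons and the palp. Count cells positive for both GFP and antibody as confirmed, and list GFP-only cells separately as probable low expressers, since QF2 amplifies weak expression.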